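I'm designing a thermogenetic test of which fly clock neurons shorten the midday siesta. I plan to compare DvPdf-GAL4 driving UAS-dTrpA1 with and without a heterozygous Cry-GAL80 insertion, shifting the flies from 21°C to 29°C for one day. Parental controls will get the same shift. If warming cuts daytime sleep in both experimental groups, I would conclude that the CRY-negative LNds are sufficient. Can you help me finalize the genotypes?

The detail that matters is the single Cry-GAL80 copy paired with DvPdf-GAL4. That pairing blocks expression in two evening cells, the fifth s-LNv and the CRY-positive LNd, while expression continues in the PDF-positive s-LNvs, although they are classed as CRY-positive. Whether they make enough dTrpA1 to respond is unproven, so sleep loss in both groups would leave them as a possible source.

Add two groups to your temperature shift: the driver and dTrpA1 with Pdf-GAL80, and the same with both repressors. Pdf-GAL80 alone works on this driver, making the double combination the first one to try for isolating your LNds.

Image GFP versions of all four groups with a PDF co-stain, keeping copy numbers matched and acquisition settings identical and unsaturated. Inspect the dorsal fibers closely, because the evening-cell branches that vanish run beside the s-LNv projection that stays.

If sleep loss disappears with Cry-GAL80 but survives Pdf-GAL80, favor the two evening cells. Reserve your CRY-negative conclusion for sleep loss that persists with both repressors, with the LNds visibly labeled and the PDF cells clear.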